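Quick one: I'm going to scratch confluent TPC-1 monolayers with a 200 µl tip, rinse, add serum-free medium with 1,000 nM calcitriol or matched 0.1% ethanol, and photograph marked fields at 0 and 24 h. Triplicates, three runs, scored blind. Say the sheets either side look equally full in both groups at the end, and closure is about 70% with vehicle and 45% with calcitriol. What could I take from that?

A scratch can close more slowly because cells move less, divide less or die. Since 1,000 nM is a high dose of calcitriol, death is the first thing I'd weigh. To take closure from 70% to 45%, though, it would have to remove or disable a substantial share of the cells within a day. You would expect thinning sheets, holes, rounded cells or ragged, retreating edges, and your sheets are equally full at the end. Calcitriol's effects on cell number in lines like this also tend to be a slowing of growth over several days, with little acute killing. A few dead cells could go unnoticed, but they wouldn't account for a gap that large.

Division is unlikely to explain much either. Both groups start confluent and spend only 24 hours without serum, which keeps proliferation low, so there is little for calcitriol to suppress. Closure under those conditions comes mostly from cells spreading and crawling into the gap. The ethanol is matched, the marked fields give each wound its own starting measurement, and blind scoring protects the tracing of the edges.

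The difference is 25 percentage points, which means the treated cells covered about 64% as much of the wound as the controls did. Average the triplicates within each run and show the three paired run means, since those are your independent replicates.

Provided the runs agree, you can take it that 1,000 nM calcitriol slows TPC-1 migration, reducing wound closure by roughly a third over 24 hours.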